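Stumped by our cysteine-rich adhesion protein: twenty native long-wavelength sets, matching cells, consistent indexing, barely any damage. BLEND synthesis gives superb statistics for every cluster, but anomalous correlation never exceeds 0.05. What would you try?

I'd suspect the merging. BLEND synthesis uses AIMLESS, and residual scaling errors can bury 1% sulfur differences despite superb statistics.

1. Give all twenty unmerged sets to phenix.scale_and_merge with Friedel mates separate, even those showing no signal individually. It scales locally and weights sets to preserve anomalous differences. If sweep lengths vary widely, lower minimum_datafile_fraction to about 0.05 to retain short ones.
2. Inspect the correlation by shell, since overall values can conceal low-resolution signal. Phenix may not win, so compare dials.scale with anomalous=True and absorption_level=high.
3. If it stays weak, recluster on intensities with xia2.multiplex or XDSCC12, since cells can miss non-isomorphism. Merge clusters in Phenix, keeping all twenty unless a subset is clearly better.
4. Run 10,000 SHELXD trials on the best merge regardless, at cutoffs from 3 to 5 Å, treating disulfides as single sites.

If an AlphaFold model can be placed, anomalous peaks on its disulfides are the quickest test and can seed MR-SAD. Failing that, recollect in several orientations with minimal surrounding liquid, or try an iodide soak.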